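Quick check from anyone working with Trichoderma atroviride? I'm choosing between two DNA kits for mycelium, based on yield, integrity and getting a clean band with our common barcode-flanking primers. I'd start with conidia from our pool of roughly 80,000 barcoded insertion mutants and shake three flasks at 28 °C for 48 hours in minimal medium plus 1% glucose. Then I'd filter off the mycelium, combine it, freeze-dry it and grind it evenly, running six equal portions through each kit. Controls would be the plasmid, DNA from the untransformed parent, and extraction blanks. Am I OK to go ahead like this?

Glucose at 1% supplies 10 g per litre, enough for roughly 3 to 5 g of dry mycelium per litre if fully consumed. Assuming 100 mL per flask, three flasks could give about a gram. Twelve portions of 10 to 20 mg need only 120 to 240 mg, so even considerably incomplete growth at 48 hours should provide enough material.

The pool's complexity looks like a more demanding constraint. Mutants will germinate and grow unequally in minimal medium, and auxotrophs may drop out. That would matter for measuring the original barcode abundances, but here all the mycelium is combined and ground before it is divided. Both kits receive the same population, whatever selection has occurred, and surviving mutants share the same primer sites. Losing even thousands of strains would leave the expected band essentially unchanged. Rare mutants with unusual walls likewise contribute too little mass to shift the bulk yield.

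Template is also plentiful. A haploid genome of about 36 Mb weighs around 40 femtograms, so 10 ng of DNA contains about 250,000 genomes and a comparable number of barcode targets. That would be thin coverage for counting 80,000 mutants individually, but it is far more than a visible PCR band requires. A weak band would therefore point towards extract quality, such as carried-over polysaccharide, which is a legitimate part of the comparison.

Grinding may shear some DNA, but that damage is common to both kits. Six portions each will show extraction scatter, the relevant variation for this choice, while pooling removes differences between flasks that would only obscure it. The plasmid shows that the PCR works, the parent reveals nonspecific amplification, and the blanks reveal contamination.

Yes, the comparison can go ahead as described.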